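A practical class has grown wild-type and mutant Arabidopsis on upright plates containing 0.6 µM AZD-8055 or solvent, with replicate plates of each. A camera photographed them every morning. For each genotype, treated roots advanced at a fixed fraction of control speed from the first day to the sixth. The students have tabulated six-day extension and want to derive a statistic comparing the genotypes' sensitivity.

Write the control's daily advances as g₁ through g₆, with sum G. Treatment multiplies each advance by some fraction, so treated extension is:

T = f₁g₁ + f₂g₂ + … + f₆g₆.

If the later fractions rose towards 1, as can happen with poorly soluble rapamycin, T/G would blend inhibition with recovery and understate the response. Here the photographs show a single fraction, f, throughout for each genotype. It therefore factors out:

T = f × G, so f = T/G.

This holds even if roots speed up as they age. The ordinary endpoint ratio is thus the right measure, and the existing table is sufficient.

For each genotype, divide mean treated extension by mean solvent extension. Percentage inhibition is 100 × (1 − f). To compare genotypes, form Q = f(mutant)/f(wild type), where a value below 1 means that the mutant is more inhibited at this dose.

Taking logarithms turns Q into a difference between two treatment effects. Accordingly, test the genotype-by-treatment interaction on log six-day extension, allowing for plate, and back-transform the estimate and its confidence interval.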